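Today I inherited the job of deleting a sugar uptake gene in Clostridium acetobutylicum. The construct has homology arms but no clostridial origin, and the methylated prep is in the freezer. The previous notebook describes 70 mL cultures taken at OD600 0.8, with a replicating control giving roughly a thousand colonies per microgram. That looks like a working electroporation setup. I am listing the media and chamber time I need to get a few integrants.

Integration is so rare that cells this inefficient will probably leave my plates empty. Even excellent batches give just ten or twenty integrants. I need early exponential cells, so I'll stop growth at OD600 0.2–0.25 and make up the numbers with 350 mL of culture. After two washes in chilled, oxygen-free sucrose-phosphate buffer, they go into 1.75 mL, with DMSO then added to 10%. A thousandfold gain is possible, although not every lab sees a benefit. I'll rerun the replicating control on old-style and new cells to find out whether we do.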